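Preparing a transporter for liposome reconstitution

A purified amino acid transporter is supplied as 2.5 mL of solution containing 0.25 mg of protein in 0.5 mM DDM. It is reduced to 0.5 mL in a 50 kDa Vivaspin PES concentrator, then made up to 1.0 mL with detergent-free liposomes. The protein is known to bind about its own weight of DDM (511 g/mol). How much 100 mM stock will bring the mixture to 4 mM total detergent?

Because DDM micelles weigh about 70 kDa, one might expect a fivefold rise to 2.5 mM. Size comparisons are unreliable, however. Retention is a property of the particular device at a particular starting concentration, and it is described by an empirical factor, cf:

Free detergent = initial × [1 + cf × (fold concentration − 1)].

For DDM near 0.5 mM, take cf as zero on 50 kDa polyethersulfone (PES), but roughly 0.6 on 30 kDa PES or 50 kDa regenerated cellulose.

Here the free DDM stays at 0.5 mM, which amounts to 0.25 µmol. Bound detergent remains with the protein and adds 0.49 µmol. The mixture therefore holds 0.74 µmol, and the required addition is:

(target × mixture volume − amount present)/(stock − target) = (4 − 0.74)/(100 − 4) mL, or about 34 µL.

Assuming complete retention would give only 24 µL and leave the mixture short.

The factors rest on limited evidence. Confirm yours by spinning buffer alone and checking that the detergent in the retentate and filtrate adds up to that in the feed.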